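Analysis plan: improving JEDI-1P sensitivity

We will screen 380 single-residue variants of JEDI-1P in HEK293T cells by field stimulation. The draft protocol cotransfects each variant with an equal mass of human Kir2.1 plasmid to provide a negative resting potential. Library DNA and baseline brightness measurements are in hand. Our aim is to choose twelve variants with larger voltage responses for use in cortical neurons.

The customary analysis divides each response by the parent's and patches the winners, but it could reward resistance to Kir2.1. This channel shrinks ASAP-type responses and shifts midpoints positive, even without conducting. One substitution can move the loss from roughly a sixth to two thirds, so parent normalization cannot cancel it, and patching winners cannot rescue rejected variants.

We will therefore qualify another channel before screening.

1. We will titrate chicken Kir2.2 DNA against measured resting potential, since weak interference does not guarantee adequate hyperpolarization.
2. We will clamp the parent and six variants from −120 to +80 mV, with and without Kir2.2, normalizing fluorescence to −120 mV.
3. We will obtain each cell's midpoint from a Boltzmann fit, disregarding midpoints from nearly flat curves.
4. We will calculate ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone), then check whether ΔF falls as current density at −120 mV grows.

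Screening will begin only if losses and midpoint shifts are small and the variants keep their order. Otherwise, we will evaluate Kir1.1 or TASK3.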